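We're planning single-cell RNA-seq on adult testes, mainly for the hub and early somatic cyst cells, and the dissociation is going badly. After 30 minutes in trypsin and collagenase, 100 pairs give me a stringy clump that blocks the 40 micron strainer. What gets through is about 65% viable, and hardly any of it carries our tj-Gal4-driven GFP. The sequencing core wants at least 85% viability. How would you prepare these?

The clump is probably sperm tails and released DNA trapping your somatic cells, so I'd remove most tails before digesting.

1. Cut off the apical thirds of young males' testes in cold Schneider's, finishing within an hour.
2. Digest in TrypLE with 2 mg/ml collagenase at room temperature, pipetting every five minutes with BSA-coated tips. Compare 15 and 30 minutes.
3. Quench with serum-containing medium, adding DNase I if still stringy.
4. Filter, spin at 400 g for five minutes, and wash.
5. Sort GFP-positive, DAPI-negative cells through a 100 micron nozzle into PBS with 0.04% BSA, then recheck viability.

Check the strainer under fluorescence, since intact green tips mean underdigestion. If hub cells remain scarce, switch to single-nucleus sequencing of frozen tips, which avoids both their tight adhesion and the viability requirement.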